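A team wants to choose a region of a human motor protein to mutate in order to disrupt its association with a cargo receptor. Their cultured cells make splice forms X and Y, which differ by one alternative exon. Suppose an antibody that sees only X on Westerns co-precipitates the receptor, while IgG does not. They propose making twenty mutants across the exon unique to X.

**Would this result justify targeting that exon?**

It would not. A blot-selective antibody can capture the other form and partners without its target, unnoticed by IgG. One PKM2 antibody does so in HeLa lysate, so theirs needs checking.

**What should precede the cloning?**

They should run antibody and IgG pulldowns from wild-type and X-knockout cells, blotting inputs and eluates for X, Y and receptor.

**Which outcome supports focusing on X?**

The receptor must disappear from the knockout pulldown yet remain in its input. Until then, they should hold off on the mutants.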